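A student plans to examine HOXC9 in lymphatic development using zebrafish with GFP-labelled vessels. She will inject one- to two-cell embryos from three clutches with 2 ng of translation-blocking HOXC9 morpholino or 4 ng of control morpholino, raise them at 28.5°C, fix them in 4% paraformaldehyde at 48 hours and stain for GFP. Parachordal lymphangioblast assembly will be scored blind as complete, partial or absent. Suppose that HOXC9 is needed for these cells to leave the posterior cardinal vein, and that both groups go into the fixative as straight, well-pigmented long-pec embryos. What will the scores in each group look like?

Most controls will score complete, with some partial and few absent, whereas HOXC9 morphants will score mainly partial or absent in all three clutches.

Lymphatic precursors sprout from the posterior cardinal vein at roughly 32 to 36 hours and reach the horizontal myoseptum by about 48 hours. Cells that cannot leave the vein cannot assemble there, although incomplete knockdown will let some through. Because assembly is so recent at 48 hours, a general morpholino-induced delay could mimic this defect. However, both groups are straight, pigmented and at the long-pec stage, which argues against any substantial delay or toxicity. The difference therefore reflects failed lymphangioblast emigration.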